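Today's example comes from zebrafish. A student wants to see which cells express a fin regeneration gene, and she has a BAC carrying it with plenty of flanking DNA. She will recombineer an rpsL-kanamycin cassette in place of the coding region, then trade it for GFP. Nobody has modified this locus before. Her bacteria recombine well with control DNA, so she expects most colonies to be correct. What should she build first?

She should build two intermediates, with the cassette facing each way. You might object that a temporary cassette with its own promoter can face anywhere. But bacteria must copy that intermediate for many generations, and its stability can depend on direction. Excellent recombination can still leave her with nothing usable.

We know this from the human transthyretin locus, where the cassette needs to oppose the gene. Transcription into neighboring DNA might explain it, but the cause is unknown, and one locus cannot predict her fish gene.

So she takes 50-base homology arms from just outside the coding region. For one product, she attaches the upstream arm to the cassette's promoter end and the downstream arm to its kanamycin end. For the other, she exchanges the ends.

She tests both junctions by PCR, checks pulsed-field digests, and moves verified DNA into fresh streptomycin-resistant cells to shed unmodified copies. Whichever version regrows with the right digest and remains streptomycin-sensitive goes forward. GFP, of course, must follow the fish gene's direction.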